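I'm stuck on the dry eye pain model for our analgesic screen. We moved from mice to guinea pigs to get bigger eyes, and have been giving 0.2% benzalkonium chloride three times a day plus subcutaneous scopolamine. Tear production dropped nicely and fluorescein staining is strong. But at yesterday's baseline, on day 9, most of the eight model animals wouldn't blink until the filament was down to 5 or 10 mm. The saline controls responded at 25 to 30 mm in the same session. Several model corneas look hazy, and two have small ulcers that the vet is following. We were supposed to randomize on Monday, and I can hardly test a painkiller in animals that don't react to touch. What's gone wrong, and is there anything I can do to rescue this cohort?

Most likely you've just tested too early. On this regimen, guinea pig corneas are hazy, sometimes ulcerated and nearly numb around day 10, probably from acute injury. By about day 21, with dosing unchanged, the edema and ulcers mostly resolve and the cornea becomes hypersensitive. Normal controls make a filament fault unlikely. Don't randomize on Monday, or you'll confound treatment with that change.

- Continue both agents, with the vet's agreement. Ulcers can worsen, so agree on antibiotic cover, analgesia and humane endpoints, and withdraw any animal whose ulcer deepens or becomes infected. Avoid topical steroids and NSAIDs.
- Recheck staining and thresholds twice weekly, since the crossover timing is uncertain, and take your baseline on day 21. Score blinks and eye closure before touching the cornea.
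- Set entry criteria now, requiring largely resolved edema, no ulcer, persistent dry eye signs and greater sensitivity than controls, typically around 50 mm. If they fall short, reassess welfare and retest later.
- Treat from day 22 to 35 with induction continuing and a concurrent vehicle group, as sensitivity tends to keep rising. Credit analgesia only if thresholds move toward normal without the cornea worsening.

If they remain numb, compare wiping after hypertonic saline with controls once the epithelium closes, since touch numbness can coexist with chemical hypersensitivity. Beta III tubulin staining could confirm nerve loss. Only then would I pilot scopolamine alone or with 0.01 to 0.05% benzalkonium once or twice daily, for at least three weeks. If neither works, lacrimal gland excision gives tear deficiency without the neurotoxin.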